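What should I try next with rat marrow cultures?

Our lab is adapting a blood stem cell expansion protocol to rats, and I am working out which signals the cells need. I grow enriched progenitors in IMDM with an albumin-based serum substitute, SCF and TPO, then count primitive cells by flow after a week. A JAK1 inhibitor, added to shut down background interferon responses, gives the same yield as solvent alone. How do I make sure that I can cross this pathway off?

Most people would turn up the inhibitor concentration. That risks hitting JAK2, which TPO needs, and leaves the culture environment untested. In mouse cultures, albumin-based media encourage differentiation and inflammatory cytokine production, and can obscure a dependence on basal interferon signaling. Those cytokines may provide another route to the same support.

Try the inhibitor in albumin-free polyvinyl alcohol (PVA) medium first. Start from the mouse formulation of F-12, 0.1% PVA, insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO. Carryover to rats is uncertain, so confirm that your cells grow, with fewer mature cells and less secreted CCL5 and IL-1β.

Then share each rat's cells across solvent and drug in both media, choosing the dose by titration in PVA. Take absolute primitive cell counts and calculate log(drug/solvent) for each medium. If the PVA value is consistently lower within animals, your original conditions understated the effect.

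Confirm with another inhibitor, and measure STAT1 phosphorylation after an interferon pulse in spare wells of both media, since albumin might just reduce drug exposure. JAK1 also serves other cytokine receptors, so a loss alone would not single out interferon.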